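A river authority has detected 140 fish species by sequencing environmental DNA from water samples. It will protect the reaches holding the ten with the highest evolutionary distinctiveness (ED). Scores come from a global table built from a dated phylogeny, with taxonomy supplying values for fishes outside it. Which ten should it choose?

**Why not simply sort the scores?**

Tree-derived values may be sound while imputed ones mislead. Expect genus means to run roughly 40% high, and shares of relatives' ED a third to a half low.

**What should the authority do?**

It should sample complete dated trees, constraining missing fishes by taxonomy, calculate median ED, and only then select detected species. Otherwise, admitting or rejecting an imputed fish requires independent evidence.

**Would hybrid imputation be safe?**

Not necessarily, because evidence on its accuracy is mixed. Check by comparing published with recalculated values for these fishes.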